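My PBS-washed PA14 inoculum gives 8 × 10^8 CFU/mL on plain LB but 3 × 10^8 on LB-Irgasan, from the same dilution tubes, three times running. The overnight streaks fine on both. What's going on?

Most likely the PBS wash has sensitized your cells to Irgasan (triclosan). P. aeruginosa is intrinsically resistant, but after about half an hour in PBS many cells that still grow on plain LB can fail to form colonies on LB-Irgasan. The overnight never saw PBS, and a streak carries so many cells that you would never notice losing 60% anyway. Since both counts come from the same tubes, dilution error is out, and I'd take 8 × 10^8 as your titer.

These are the causes I'd consider, in order:

1. PBS followed by Irgasan. Wash and dilute in LB instead, working quickly and keeping the tubes cool to limit growth. The mechanism is unknown, so test saline or another buffer before substituting it.

2. The plates are harsher than intended. The usual concentration is 25 µg/mL, and Irgasan dissolves poorly, so it can end up uneven. Check the calculation, make a fresh ethanol stock, and mix it thoroughly into agar at about 55 °C. Old or overdried plates can also lower recovery.

3. The colonies are just slower. If they look smaller on Irgasan, recount at 36 to 48 hours, leaving the plates at room temperature after the first night to limit spreading.

You can separate these in one afternoon's plating. Wash and dilute half a culture in PBS and half in LB, with your usual timing, and put both onto plain LB, your current Irgasan plates and a fresh batch, in triplicate. A gap only with PBS implicates the buffer, a gap only on the current batch implicates those plates, and a gap that closes with time is slow growth. Also patch 30 or so colonies from LB onto Irgasan. They should all grow, and any that don't could be a contaminant inflating the LB count.

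If you need to keep PBS, titer the inoculum on LB and plate samples that need selection on Vogel-Bonner minimal agar without Irgasan, checking that it suppresses your background. Lowering the Irgasan is not a dependable fix, since the loss occurs even at 5 µg/mL. Don't correct other counts by this ratio either, because the loss varies with strain and apparently with plating density.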